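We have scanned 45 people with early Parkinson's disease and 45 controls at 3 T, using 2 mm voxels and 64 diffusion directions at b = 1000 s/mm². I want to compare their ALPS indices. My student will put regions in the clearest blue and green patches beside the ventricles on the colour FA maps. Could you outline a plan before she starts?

Picking by colour alone can overestimate ALPS by as much as the disease effect you are seeking. A minority of left–right fibres raises Dxx while leaving a voxel blue or green, with normal FA. This inflation may differ between patients and controls.

Have her calculate λ2/λ3, the middle tensor eigenvalue over the smallest, and black out voxels above 1.8 on a copy of each colour map. That cutoff is empirical, so check on pilot scans that it darkens known crossings and spares coherent tracts, then freeze it.

Blinded to diagnosis, she should find the slice through the ventricle bodies that best separates the bands. In each hemisphere, she places one 2 × 2 region in the blue projection band and another in the green association band, avoiding black voxels and lesions. Then ALPS = (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc).

Report an independent, unmasked placement too. A group difference that shrinks with masking may partly reflect fibre architecture. Masking misses shallow or sparse crossings and lowers values partly by construction, and neither index is a validated glymphatic measure.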